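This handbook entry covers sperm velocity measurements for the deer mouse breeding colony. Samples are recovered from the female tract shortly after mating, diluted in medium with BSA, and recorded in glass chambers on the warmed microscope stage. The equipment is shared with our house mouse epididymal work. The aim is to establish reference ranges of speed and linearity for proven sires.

1. Look for motionless heads with beating tails, because tethering lowers measured speed. Most fresh ejaculated house mouse sperm adhere to glass despite BSA, and deer mice need their own check.
2. If cells adhere, dry 0.5–1% agarose onto both chamber faces and rehydrate with medium, since a neutral, hydrophilic film may prevent attachment.
3. Compare coated and bare chambers using one fresh ejaculate, because epididymal sperm may conceal the problem.
4. Proceed when roughly 10% or fewer attach and beating is unimpaired, so that the ranges describe free swimming.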